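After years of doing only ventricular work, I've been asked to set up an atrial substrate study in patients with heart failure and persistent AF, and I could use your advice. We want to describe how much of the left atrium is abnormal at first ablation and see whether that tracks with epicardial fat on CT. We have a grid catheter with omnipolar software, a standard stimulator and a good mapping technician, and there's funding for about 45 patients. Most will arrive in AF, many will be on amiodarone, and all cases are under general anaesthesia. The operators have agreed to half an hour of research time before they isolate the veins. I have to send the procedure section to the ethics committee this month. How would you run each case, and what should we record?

I'd map each patient in AF and during slow and fast pacing, because tissue that looks normal at slow rates can lose voltage near AF rates.

- Spend eight minutes on geometry and the omnipolar AF map.
- Allow five for cardioversion and settling, then check for map shift.
- Use fifteen for coronary sinus pacing. Map at 600 ms, then at 250 ms with the same settings and similar density. Accept only 1:1 capture and pause if pressure falls. Rehearse this beforehand.

Patients with heart failure may not tolerate 250 ms. If so, or if time is short, sample predefined regions in brief runs at the fastest tolerated rate and analyse those data separately. For sinus rhythm arrivals, skip the AF map.

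Make the primary endpoint the percentage area below 0.5 mV at 600 ms, excluding veins, appendage and annulus. Secondary endpoints should include median voltage, conduction velocity, electrogram duration and their changes with rate. Report AF low-voltage zones as fixed (also low at 600 ms), functional (normal at 600 but low at 250 ms, not necessarily fibrotic) or unconfirmed (normal at both). Export raw signals, including bipoles, since omnipolar voltages run higher.

Record amiodarone exposure, AF duration, BMI, ejection fraction, atrial volume and pressure, and standardise anaesthesia. Measure periatrial fat blinded, typically at minus 190 to minus 30 HU. Forty-five patients can detect a correlation of about 0.4, with little room for adjustment.

In the ethics submission, specify thrombus exclusion, uninterrupted anticoagulation, ACT above 300 seconds, possible hypotension or AF reinduction with rapid pacing, at most two research shocks, and stopping for instability or at thirty minutes.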